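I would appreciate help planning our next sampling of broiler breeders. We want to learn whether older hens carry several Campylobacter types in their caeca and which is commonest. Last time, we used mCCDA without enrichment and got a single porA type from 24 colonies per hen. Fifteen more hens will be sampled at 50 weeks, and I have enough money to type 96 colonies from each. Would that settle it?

Spend the money on deep amplicon sequencing of caecal contents and whole-plate sweeps. Even without enrichment, picks can consistently favour a minority type while abundant types grow beside it. Taking 96 would measure the same skew more precisely. Your earlier result establishes neither dominance nor single-type carriage.

On sampling day, homogenise each sample, freeze half and plate from the rest. After incubation, save the isolates you need and scrape up all growth, spreading patches included.

Prepare DNA from both fractions, bead beating the frozen one, and try a tenfold dilution to reduce inhibition. Run triplicate high-fidelity PCRs of the porA short variable region, with blanks and a defined mixture. After sequencing, identify exact variants and exclude chimeras, those with stop codons and those with at most ten reads overall. Check for rarefaction plateaus and subsample evenly.

Rank types by their direct reads, remembering that PCR can distort proportions. The sweeps tell you which are culturable. Support for this approach comes from only a few flocks, so compare your saved isolates against both profiles.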